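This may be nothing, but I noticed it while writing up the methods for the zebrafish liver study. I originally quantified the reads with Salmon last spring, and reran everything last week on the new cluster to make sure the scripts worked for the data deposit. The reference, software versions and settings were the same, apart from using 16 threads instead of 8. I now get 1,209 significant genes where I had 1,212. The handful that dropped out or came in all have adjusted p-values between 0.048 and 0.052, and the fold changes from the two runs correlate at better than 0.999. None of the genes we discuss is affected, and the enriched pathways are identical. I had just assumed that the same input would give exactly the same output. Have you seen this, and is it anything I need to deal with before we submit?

This is normal Salmon behaviour, and it needn't hold up submission. Salmon is not exactly deterministic when multithreaded, because the order in which reads are processed varies and slightly affects its abundance estimates. Even two runs with 8 threads can differ. Those tiny differences nudge borderline genes across 0.05, which is just what you are seeing. With essentially identical fold changes and the same pathways, your rerun has reproduced the analysis.

Pick one run and make sure that the gene counts in the text, figures, supplementary tables and deposit all come from it. If the manuscript is built on last spring's results and you still have those files, keep that run and save yourself the editing. Deposit its quant.sf files along with the scripts, so that anyone can recover your exact numbers from that point onwards.

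Give the software versions, reference release and settings in the methods as usual. In the README, you could add: "Multithreaded Salmon quantification is not fully deterministic, so rerunning from raw reads may change the status of a few genes near the significance threshold."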